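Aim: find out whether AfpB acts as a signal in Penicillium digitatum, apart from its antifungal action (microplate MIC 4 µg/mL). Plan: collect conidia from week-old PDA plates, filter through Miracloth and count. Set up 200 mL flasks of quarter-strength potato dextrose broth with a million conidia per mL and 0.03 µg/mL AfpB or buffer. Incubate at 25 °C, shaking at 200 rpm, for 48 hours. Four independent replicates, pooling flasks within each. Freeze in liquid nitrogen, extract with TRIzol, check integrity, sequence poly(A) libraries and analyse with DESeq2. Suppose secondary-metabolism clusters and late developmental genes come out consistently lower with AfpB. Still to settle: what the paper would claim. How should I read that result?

The claim depends on whether treated and control cultures are at the same stage when you harvest them. Secondary-metabolism clusters and late developmental genes tend to switch on as growth slows and nutrients run out, which could well be happening around 48 hours in quarter-strength broth. A culture running a few hours behind would show lower expression of both, and would do so in every replicate.

The dose argues against such a delay, since it is about 130-fold below the MIC. However, the MIC marks the prevention of visible growth in a microplate and does not tell you where slower germination begins in a shaken flask. Taking AfpB as roughly 6.6 kDa, you are still supplying roughly three million molecules per conidium, and a cationic protein can concentrate on cell surfaces. Mild inhibition is therefore plausible, and nothing in the plan measures it.

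Other explanations worry me less. Poly(A) selection captures these transcripts, and DESeq2 normalisation should cope if most genes are unchanged. Pooling is harmless because the four replicates are independent. Adsorption to the flask or any endogenous AfpB would tend to shrink the contrast rather than create it.

I would read the result as showing that low-dose AfpB lowers these transcripts at 48 hours, with a substantial risk that this reflects delayed growth from its antifungal action. I am confident that this design cannot separate delay from signalling, though unsure which is responsible. Before claiming a signal, add one time course under the same flask conditions, following germination, dry weight and residual glucose alongside RT-qPCR of a few affected genes. If the expression difference disappears at matched growth stage, delay is the likely explanation. If growth curves overlap, or the reduction persists at matched stage, the paper can reasonably propose a signalling role.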